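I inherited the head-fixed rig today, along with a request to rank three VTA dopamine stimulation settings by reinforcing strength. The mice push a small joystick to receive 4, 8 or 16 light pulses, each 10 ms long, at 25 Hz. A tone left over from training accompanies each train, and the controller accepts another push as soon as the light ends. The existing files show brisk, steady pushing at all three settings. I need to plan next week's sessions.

What catches my eye is that the joystick goes live the instant the light stops. A weak train only has to prompt one immediate push, so all three settings could be running at the forelimb's top speed. More sessions would just measure that speed more precisely. I need to learn which trains sustain pushing across a gap.

First I will remove the tone, which could support pushing by itself, and confirm stable rates. Then I will add a 1 s lockout, counted from train offset. Pushes during the light and during the lockout will earn nothing and go into separate columns.

Each session gets one train length and five 10-minute blocks, with lockouts of 0, 1, 3, 10 and 0 s. If pushing rebounds in the last block, tiredness is an unlikely explanation for any decline. I will keep each block's final five minutes, once rates have adjusted, take square roots of the counts, and test the train length by lockout interaction within animals. I will count pushes because the schedule caps trains earned.

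Next comes availability. Duration is D = (pulses − 1)/frequency + pulse width, giving 0.13, 0.29 and 0.61 s. Five minutes permits about 300/(D + lockout) trains, or 265, 233 and 186 at 1 s. The shortest train is the most available, so scarcity could not explain less pushing for it. I must also see whether any long-train advantage survives dropping pushes made during the light.

I cannot assume 1 s suits a joystick. The evidence is thin and varies between labs: mice may largely quit at 3 s, whereas rats trained gradually can persist at 20 s. In my pilot, I will lengthen the wait slightly if everything stays near baseline and shorten it if everything approaches extinction.

Finally, I will pilot random ratios of 5–10. Their support concerns frequency in rats rather than duration, and demanding 15 responses could extinguish my mice's pushing.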